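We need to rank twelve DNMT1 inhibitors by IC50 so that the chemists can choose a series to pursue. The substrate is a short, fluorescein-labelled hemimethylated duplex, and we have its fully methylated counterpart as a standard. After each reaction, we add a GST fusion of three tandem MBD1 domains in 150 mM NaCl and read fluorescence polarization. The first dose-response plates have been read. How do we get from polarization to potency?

A hasty ranking could call good inhibitors inactive, because at 150 mM NaCl this reader binds substrate and product almost equally. Its extra domains probably strengthen nonspecific electrostatic binding.

With excess reader at concentration P, a probe's bound fraction is P/(P + K). Conversion therefore changes the signal in proportion to

W = P/(P + Ktight) − P/(P + Kweak).

Equal dissociation constants give W = 0. Otherwise, W peaks at P = √(Kweak × Ktight), reaching (√r − 1)/(√r + 1), where r = Kweak/Ktight. Salt raises r but weakens binding, so start with 400 mM NaCl and 1.5 µM reader. Results vary between laboratories, so check by titrating both probes to several micromolar reader, from 150 to at least 400 mM NaCl.

Repeat the reactions without NaCl, which inhibits DNMT1, then add an equal volume of 3 µM reader in 800 mM NaCl. Read after 10–15 minutes, confirm that 0–100% product standards respond linearly, and fit IC50 values to the calculated conversion. Before ranking, counter-screen each compound against an enzyme-free 1:1 substrate and product mixture.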